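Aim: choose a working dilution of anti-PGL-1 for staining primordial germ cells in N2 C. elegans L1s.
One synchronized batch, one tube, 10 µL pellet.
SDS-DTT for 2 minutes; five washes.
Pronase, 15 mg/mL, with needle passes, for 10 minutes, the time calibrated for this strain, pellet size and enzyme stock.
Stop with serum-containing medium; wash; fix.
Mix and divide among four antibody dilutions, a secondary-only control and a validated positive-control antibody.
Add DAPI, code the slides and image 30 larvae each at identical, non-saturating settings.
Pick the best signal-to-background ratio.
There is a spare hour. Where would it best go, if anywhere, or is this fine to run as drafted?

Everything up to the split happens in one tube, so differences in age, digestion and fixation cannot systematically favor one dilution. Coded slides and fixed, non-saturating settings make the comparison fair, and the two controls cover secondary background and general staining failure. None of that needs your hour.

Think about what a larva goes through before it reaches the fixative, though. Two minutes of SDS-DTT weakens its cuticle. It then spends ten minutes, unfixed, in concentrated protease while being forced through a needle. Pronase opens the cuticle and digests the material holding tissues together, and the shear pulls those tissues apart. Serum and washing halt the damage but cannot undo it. The question, then, is whether ten minutes is the right exposure for these particular larvae. Too little would keep antibody out, and too much would leave few animals to image. If that time had been borrowed from another strain or another bottle of enzyme, it would deserve the hour. But your staining protocol gives it as already calibrated for N2, this pellet size and this stock, and you are changing none of them. Another time course would repeat that work.

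Suppose the digest still runs slightly fast or slow on the day. All six samples come from the same mixed suspension, so they inherit the same shift, and differences between individual larvae are spread across the dilutions. A 10 µL pellet holds thousands of L1s and you need only 180, which leaves plenty of room for breakage. If the preparation failed outright, the positive control would keep you from blaming the anti-PGL-1.

Run it as drafted, with the ten-minute digestion, and pick the dilution with the best signal-to-background ratio. No step needs the spare hour.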